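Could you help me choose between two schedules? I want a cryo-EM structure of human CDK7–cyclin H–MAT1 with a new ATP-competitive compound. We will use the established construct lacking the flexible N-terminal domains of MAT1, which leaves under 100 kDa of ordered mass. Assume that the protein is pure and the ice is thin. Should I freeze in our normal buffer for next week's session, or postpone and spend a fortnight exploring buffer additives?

Freeze in your normal buffer and keep the booking. A small CDK–cyclin complex can adopt so few orientations on conventional grids that its map smears, as happens with truncated CDK11B–cyclin L2–SAP30BP. That possibility justifies trying additives when bias appears or is expected. However, CDK7–cyclin H–MAT1 without those MAT1 domains is known to behave well, so you have no such problem to correct. Add your compound, plunge as usual, and watch the live 2D classes and 3D refinement over the first 500 movies. Go ahead next week without additives.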